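Calipers are meant to tell an investigator how much tumour a mouse carries. In the cheek, they also enclose the muscle around a small tumour and can report substantial volume where there is almost none. Repeated, blinded readings preserve the error. A measurement can thus be thoroughly reproducible while including material that does not belong to its target.

**Worked case**

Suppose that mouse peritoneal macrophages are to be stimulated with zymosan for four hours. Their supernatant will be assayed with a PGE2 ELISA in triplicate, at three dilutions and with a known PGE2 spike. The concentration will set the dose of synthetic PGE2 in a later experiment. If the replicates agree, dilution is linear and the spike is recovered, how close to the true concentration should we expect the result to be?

All these checks test how a signal behaves, and none identifies its sources. An extra contributor can repeat faithfully, dilute in proportion and leave an added spike unaffected. Here the antibody is the caliper, PGE2 is the tumour, and the cells' other prostanoids may be the muscle. The result could therefore pass every check and still prescribe an excessive dose.

On activated macrophage supernatants, PGE2 ELISAs can report notably more than LC-MS/MS. Recognition of other cyclooxygenase products is the probable explanation, but laboratories disagree about the gap and no general correction exists. Regard the result as a relative readout and a probable upper estimate.

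To check it, snap-freeze paired aliquots. Add 2–3 ng of PGE2-d4 to 1 mL before extraction and quantify by LC-MS/MS against a standard curve. PGD2 shares the monitored mass transition, so confirm peak separation with authentic standards. Set the dose from this value, and accept the kit's concentrations only if the paired ratios are near one.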